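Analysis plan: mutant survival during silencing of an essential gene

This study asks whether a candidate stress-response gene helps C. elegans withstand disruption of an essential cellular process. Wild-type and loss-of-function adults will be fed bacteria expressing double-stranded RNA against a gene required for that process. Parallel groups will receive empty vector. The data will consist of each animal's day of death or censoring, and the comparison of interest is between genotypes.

The usual approach maximizes knockdown with 1 mM IPTG, which can kill both genotypes equally fast and conceal protection. We will therefore pilot 0.1, 0.25 and 1 mM and select a dose that reduces wild-type mean lifespan by about 15–20%. Because that target has limited support, we will also test a second dose. At each, we will compare treated genotypes by log-rank test and by fractional loss, 1 − (RNAi mean lifespan / empty-vector mean lifespan). Early, overlapping deaths will prompt weaker induction before any negative conclusion.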